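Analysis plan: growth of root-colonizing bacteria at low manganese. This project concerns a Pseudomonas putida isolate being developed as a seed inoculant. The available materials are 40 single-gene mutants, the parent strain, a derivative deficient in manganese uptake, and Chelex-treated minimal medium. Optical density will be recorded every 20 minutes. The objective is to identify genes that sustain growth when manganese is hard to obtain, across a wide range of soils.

Precultures and the primary assay will lack manganese, iron and zinc, because omitting manganese alone leaves iron that can rescue sensitive mutants at only 1 µM. Parallel wells will receive each metal at 1 µM, or all three. We will calculate R = mutant / parent blank-corrected density before the plateau. Mutants qualify if R is below one and manganese moves it toward one, regardless of iron rescue. Iron wells will test for masking, which is unproven in this isolate. Manganese specificity will require a stronger defect in the uptake-deficient background, relative to that derivative.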